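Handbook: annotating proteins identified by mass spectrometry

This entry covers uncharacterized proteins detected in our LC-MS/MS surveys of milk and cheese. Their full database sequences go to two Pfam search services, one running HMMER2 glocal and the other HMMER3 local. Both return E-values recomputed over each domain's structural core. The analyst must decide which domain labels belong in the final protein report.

1. Submit structurally classified proteins to both services, so that wrong-superfamily hits can be recognized.
2. Keep the outputs separate, because HMMER3's reported errors look more significant after rescoring, despite HMMER2 losing its loop penalties.
3. Give each service the core E-value limit that passes 1% of its reported errors, since one shared limit would treat HMMER3 too leniently. Anticipate a limit roughly 100 to 1,000 times lower for HMMER3.
4. Validate on unused superfamilies and recalibrate after pipeline changes, because that factor is only a lightly tested guide.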